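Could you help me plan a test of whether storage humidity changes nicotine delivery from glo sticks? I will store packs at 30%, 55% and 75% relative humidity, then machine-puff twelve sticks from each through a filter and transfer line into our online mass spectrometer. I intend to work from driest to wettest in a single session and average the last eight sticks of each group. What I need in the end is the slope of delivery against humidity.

Each reading records the nicotine that gets through a path already exposed to every earlier stick, so your slope could mix humidity with running order. With IQOS on an infrared analyser, nicotine initially peaks alongside the volatile gases and then falls progressively behind, a shift that reference cigarettes do not show. Your glo and mass spectrometer combination may or may not behave similarly.

First run at least ten identically stored sticks from a clean line and new filter. Log nicotine's delay behind a volatile gas and its integrated yield, tail included. Clean the line, change the filter and see whether one more stick restores the starting signal. Any lag might reflect nicotine settling and re-evaporating, or a loaded filter slowing the flow, but cleaning and replacing addresses both.

If timing and yield are steady, keep every stick. Otherwise, try runs of three or four, each from a clean line and new filter, discarding none. Early sticks are not necessarily nearer the true yield, so confirm against direct pad collection at each humidity. Randomise the humidity order, and fit your slope to the integrated yields.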